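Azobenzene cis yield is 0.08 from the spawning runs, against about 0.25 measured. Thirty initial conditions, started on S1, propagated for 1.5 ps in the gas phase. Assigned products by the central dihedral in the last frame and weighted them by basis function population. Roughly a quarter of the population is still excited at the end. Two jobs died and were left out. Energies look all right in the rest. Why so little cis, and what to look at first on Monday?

My best bet is that 0.08 is an unfinished yield, with a quarter of the population still excited. If you divided by the total population, the yield among molecules that have decayed is about 0.11. The remainder would need to give about two thirds cis to reach 0.25, though, so longer propagation probably won't close the whole gap.

On Monday, first plot the central dihedral against time for every basis function, marked by state and weight. Count only ground state population, and fold the angles into 0 to 180 degrees so that negative values aren't misassigned. Recent children may still be near 90 degrees, so call below 60 cis, above 120 trans, and the rest unresolved. Check that ground state children kept propagating, since any stopped soon after spawning will be frozen near the seam. Also confirm that the weights include overlaps and sum to one.

Next, bootstrap over the initial conditions. Thirty independent outcomes at a true yield of 0.25 would have a standard error of about 0.08, so sampling could explain much of the remainder. Look at where the two jobs died, too. They could add at most about 0.06, but failures at twisted geometries would selectively remove potential cis and suggest active space trouble.

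Then restart the survivors to 3 to 5 ps, or until under 5% remains excited, giving each child a few hundred femtoseconds on the ground state to settle. If the interval is still too wide, work toward 100 initial conditions.

If the yield stays low, suspect the surfaces, which good energy conservation does not validate. Decay at dihedrals well on the trans side tends to return trans, so compare the S1 torsional profile and your spawning geometries against XMS-CASPT2. Finally, check the conditions behind 0.25. It is typical of S1 excitation in solution, so your gas phase result need not match exactly.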